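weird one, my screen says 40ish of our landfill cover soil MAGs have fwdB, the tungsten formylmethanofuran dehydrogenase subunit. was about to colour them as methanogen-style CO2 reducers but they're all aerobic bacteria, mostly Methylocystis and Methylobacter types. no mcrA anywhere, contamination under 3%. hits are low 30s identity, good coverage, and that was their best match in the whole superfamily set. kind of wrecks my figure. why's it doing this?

Those are almost certainly fhcB, a homologue of fwdB that belongs to the formyltransferase/hydrolase complex (Fhc). Methylocystis and Methylobacter use it in the tetrahydromethanopterin pathway that oxidises formaldehyde to formate. FhcB keeps the family resemblance but lacks the tungsten cofactor and the residue that binds the metal. One missing residue barely affects an alignment score, so fwdB can win even with FhcB in the reference set.

To confirm, align every hit, whatever its score, with FwdB, FmdB and FhcB references, including FhcB from Methylorubrum extorquens AM1 and a few methanotrophs. Locate the tungsten ligand using an FwdB of known structure, taking care not to pick an iron-sulfur cysteine. Keep hits as FwdB candidates only if they have cysteine or selenocysteine there, and mark fragments or ambiguous alignments as unresolved. Then check the calls against a small tree and the neighbouring genes. You should find fhcA, fhcC and fhcD, possibly labelled fwdA, fwdC and ftr, with fae, mch and mtdB somewhere in the genome.

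Your figure probably just needs a new label, such as "H4MPT-linked formaldehyde oxidation". Check pmoA and mmoX too, and colour the MAGs carrying either as aerobic methanotrophs, which is just what you'd hope to find in landfill cover soil. Any fwdA and fwdC calls in those MAGs will need the same correction.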